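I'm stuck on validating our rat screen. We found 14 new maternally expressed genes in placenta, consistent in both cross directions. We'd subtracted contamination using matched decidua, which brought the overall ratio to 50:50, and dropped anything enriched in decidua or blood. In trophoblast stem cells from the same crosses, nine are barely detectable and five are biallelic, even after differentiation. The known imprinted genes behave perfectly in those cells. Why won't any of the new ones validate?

Most likely, your candidates are transcripts from maternal cells in or clinging to the placenta. These look maternally expressed in both cross directions. Subtracting decidua corrects the average, but misses genes specific to maternal cells bordering invasive trophoblast, such as specialised decidual cells, macrophages or uterine NK cells. These cells are diluted in bulk decidua but carried into the fetal sample, so their genes can pass both your filters. That would explain the nine barely expressed in trophoblast, while the five could be biallelic genes with a maternal contribution on top.

Less likely, some are imprinted in a lineage your cultures don't produce, or lose a weak imprint in culture, even though the classic imprints hold.

I'd check in this order:

- Look at the uncorrected counts. Maternal bias that rises and falls across placentas with maternal interface or immune markers suggests contamination.
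- Locate the transcripts with rat spatial single-cell data or in situ hybridisation. Signal in maternal interface cells makes the bulk ratio uninterpretable, even if trophoblast also expresses the gene.
- Transfer F1 embryos into a third strain and sequence SNPs that distinguish the recipient from both parents. Recipient alleles in the transcript demonstrate contamination.
- If transfer is impractical, cross F1 mothers to an inbred male and examine conceptuses homozygous at each candidate. Any expression of the mother's untransmitted allele must come from her cells.

Take survivors into freshly sorted fetal cell populations, ideally marked by a paternally inherited GFP, before calling them imprinted. I'd pause the stem cell work meanwhile, and be prepared for few or none to survive.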